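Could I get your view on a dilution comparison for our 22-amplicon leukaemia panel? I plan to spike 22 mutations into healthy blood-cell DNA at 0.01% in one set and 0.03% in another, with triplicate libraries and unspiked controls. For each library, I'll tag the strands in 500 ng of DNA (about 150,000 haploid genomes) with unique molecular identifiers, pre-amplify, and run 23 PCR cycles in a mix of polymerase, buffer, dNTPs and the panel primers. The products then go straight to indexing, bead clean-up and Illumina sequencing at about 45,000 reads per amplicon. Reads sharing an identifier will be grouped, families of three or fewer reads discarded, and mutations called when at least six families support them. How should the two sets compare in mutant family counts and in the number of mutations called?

Your input contains enough mutant molecules: about 15 copies per site at 0.01% and 45 at 0.03%, or 30 and 90 strands before tagging losses. The difficulty comes as we follow them onward. The 23-cycle mix you describe has no wild-type blockers or other means of allele selection, so mutant and wild type amplify together. Indexing and bead clean-up leave their ratio unchanged.

At 45,000 reads per amplicon, you therefore expect only about 4.5 mutant reads per site in the lower set and 13.5 in the higher. A call needs six families of at least four reads, which means at least 24 mutant reads, ideally distributed. Both sets fall short before any filtering.

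Grouping then removes nearly all of those reads. If all 300,000 strands are tagged, each averages 0.15 reads, and almost none reaches four. Poorer tagging gives larger families but fewer mutant ones. At 10% yield, roughly 7% of families pass, leaving about 0.2 and 0.6 mutant families per site. Even the most favourable yield gives only about 0.6 and 2. Uneven amplification could lift an occasional family over the cutoff, but will rarely do so for six at one site.

I expect mutant family counts at or near zero in both sets, and essentially none of the 22 mutations called in either. The threefold difference will survive in pooled raw mutant reads in principle, but sequencing errors will largely obscure it. Your unspiked controls will look much the same as the spiked libraries.

To make the comparison work, add validated wild-type-blocking oligonucleotides to the 23-cycle step so that the reads concentrate on mutant families. Alternatively, sequence to roughly eight to ten reads per tagged strand, up to about three million reads per amplicon. You should then see about threefold more families at 0.03%, with nearly all 22 called, while calls at 0.01% will depend on tagging yield being comfortably above 20%.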